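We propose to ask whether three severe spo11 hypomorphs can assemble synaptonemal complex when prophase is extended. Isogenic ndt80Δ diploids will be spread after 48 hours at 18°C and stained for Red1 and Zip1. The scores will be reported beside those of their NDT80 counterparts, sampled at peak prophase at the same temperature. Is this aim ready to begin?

Review. A late endpoint lets a slow process make up lost ground, which misleads whenever it is taken to represent normal timing. Long ndt80 arrest does this to spo11 hypomorphs. Some synapse in almost every nucleus, probably by accumulating breaks, while others barely respond. An ordinary ranking must therefore come from Red1-positive NDT80 nuclei at their peak.

Your question, however, is whether that recovery occurs. Extra time is the treatment, and the unarrested strains supply its baseline. Proceed as proposed, scoring at least 100 Red1-positive nuclei per sample, and report each allele's gain as its response to extended prophase.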